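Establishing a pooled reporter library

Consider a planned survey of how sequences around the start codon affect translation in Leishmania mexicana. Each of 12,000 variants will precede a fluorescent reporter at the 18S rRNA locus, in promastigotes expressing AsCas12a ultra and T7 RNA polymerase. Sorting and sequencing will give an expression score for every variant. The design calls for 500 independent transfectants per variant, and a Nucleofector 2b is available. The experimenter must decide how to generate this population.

Six million transfectants are required. It is tempting to rely on Cas12a cutting and repeat a routine transfection in Tb-BSF until the total is reached. However, the delivery protocol still makes a large difference. In these cells, the Lonza Basic Parasite Nucleofector kit protocol transfects up to about one cell in a hundred, some 20 times the Tb-BSF rate with an identical pulse program. The source of this advantage remains unresolved. Because reagent, cuvette and volume (120 rather than 250 µL) all differ, they are adopted as a set.

The locus is cut with crRNA-4, which in Tb-BSF gives about four times the integration of crRNA-1. Other guides, even adjacent ones, can be far worse. The donor must be linear, and PacI-digested pTB105 is suitable. Its 350 nt arms are left as they are, since extra homology is unnecessary at a cut locus.

For each cuvette, 10 µg of donor and 10 µg of T7-driven crRNA-4 template DNA are combined in 20 µL of ultrapure water. A pellet of 10⁸ cells is resuspended in 100 µL of kit reagent, mixed with the DNA, and pulsed once in the kit's cuvette with program X-001.

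A single cuvette of the actual library is run first, and limiting dilutions are plated for selection at once. Two formulas then determine the scale:

Efficiency = −ln(fraction of empty wells) ÷ input cells per well

Cuvettes = variants × coverage ÷ (10⁸ × efficiency)

Suppose that 45% of wells seeded with 100 cells remain empty. Efficiency is then about 0.8%, and the calculation gives 7.5 cuvettes, rounded up to eight. Tb-BSF would demand roughly 20 times as many cells for the same yield.

With thousands of variants, average coverage can conceal scarce members. The experimenter therefore runs the calculated number of kit cuvettes, pools and selects the cells, and confirms representation by sequencing before sorting.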